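A yeast geneticist whose cells fail to grow on guanidine might assume that they need Hsp104, the protein it is used to inhibit. Yet at room temperature the customary dose can be toxic in its own right, possibly by disturbing sterol synthesis.

Microscopists face a similar temptation with mirin, which inhibits a DNA-degrading enzyme. When it restores reversed replication forks, structures formed as DNA copying backs up, they infer that those forks were being destroyed. But mirin also affects a competing restart pathway, and may cause more forks to reverse. In each case, two actions are booked under one name.

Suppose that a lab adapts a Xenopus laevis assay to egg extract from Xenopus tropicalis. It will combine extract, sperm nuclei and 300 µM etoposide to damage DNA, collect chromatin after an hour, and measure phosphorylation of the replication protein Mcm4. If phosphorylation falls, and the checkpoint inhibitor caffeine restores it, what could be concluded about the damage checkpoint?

Like guanidine and mirin, etoposide is being trusted to do one thing, and any second action will be counted with the first. Here the vulnerable bystander is nuclear assembly. In laevis extract, etoposide added with sperm can trap topoisomerase II on the unpacking chromatin, leaving small nuclei with less Cdc7, the kinase that phosphorylates Mcm4. Caffeine doesn't repair that loss. Because Cdc7 normally outruns the phosphatase recruited by the checkpoint, the fall in phosphorylation probably takes both effects. Rescue would therefore show that the checkpoint is necessary, without showing that it is enough.

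Laboratories' results are mixed, and in tropicalis this is only a suspicion. To settle it, compare immediate addition with addition once microscopy shows formed nuclei, about 30 minutes in laevis. Run each with and without 5 mM caffeine, measure nuclear size, Cdc7 and Mcm4, and confirm checkpoint activation. If only early treatment lowers Cdc7, base conclusions about the checkpoint on the later one.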